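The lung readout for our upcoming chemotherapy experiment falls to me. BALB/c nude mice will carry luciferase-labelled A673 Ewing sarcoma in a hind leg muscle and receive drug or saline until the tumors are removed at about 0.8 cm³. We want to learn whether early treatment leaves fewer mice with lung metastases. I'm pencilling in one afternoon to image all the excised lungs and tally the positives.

That afternoon won't be enough. Imaging picks up the large A673 metastases in lungs taken from athymic nudes, but in BALB/c nudes it overlooks microscopic ones, present in something like half of untreated animals. My saline group could look clean and make a useful drug seem useless.

Since this varies between labs, I'll first make sure our cells glow and match images against histology in about ten untreated mice. I'm putting fixative on the necropsy list and booking hematoxylin and eosin sections for every lung, signal or no signal.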